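Injury can erase the signal by which cells are counted, so the worst affected go unrecorded.

A fluorescent reporter virus, for example, makes cultured cells glow, but also fuses and kills them. Dying cells lose their fluorescence, and a count of glowing cells overlooks the most advanced infections.

Similarly, isolating neutrophils from blood makes them release myeloperoxidase. An analyser that identifies them by this enzyme mistakes the depleted ones for monocytes, although its nuclear channel still counts the total correctly.

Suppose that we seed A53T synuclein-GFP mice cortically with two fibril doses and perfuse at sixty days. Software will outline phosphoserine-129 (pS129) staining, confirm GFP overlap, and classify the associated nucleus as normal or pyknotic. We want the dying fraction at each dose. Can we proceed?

This pipeline also demands a signal before assessing damage, which hides any casualties lacking it.

| Case | Required signal | Missed | Independent evidence |
|---|---|---|---|
| Virus | Fluorescence | Dying cells | Nuclear clusters |
| Blood | Enzyme | Depleted neutrophils | Stained slides |
| Brain | pS129 | A small, often pyknotic subset | GFP shape |

Death will be understated, although the reason for the missing pS129 is unknown. Note that fluorescence, the weak link in the viral case, supplies the remedy here.

Reverse the pipeline. Outline bright, compact or flame-shaped GFP first, calibrated against unseeded transgenic brains, and record pS129 afterwards without excluding anything. Add GFAP and NeuN on neighbouring sections, reporting each population separately, because astrocytes can hold most late inclusions and far outlive affected neurons.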